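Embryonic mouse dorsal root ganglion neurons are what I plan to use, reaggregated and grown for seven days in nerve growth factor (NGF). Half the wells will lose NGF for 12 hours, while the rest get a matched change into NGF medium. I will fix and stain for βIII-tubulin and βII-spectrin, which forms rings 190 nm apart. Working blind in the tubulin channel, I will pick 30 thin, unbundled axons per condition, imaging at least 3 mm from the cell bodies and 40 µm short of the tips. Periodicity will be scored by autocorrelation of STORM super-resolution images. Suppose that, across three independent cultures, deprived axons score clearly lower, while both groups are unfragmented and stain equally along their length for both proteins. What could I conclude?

A lower autocorrelation score could simply mean that there was less to image, since sparse labelling or broken axons weaken a repeating signal. Your axons, however, are continuous and stain equally for spectrin and tubulin, so neither explanation has much room. The matched medium change likewise covers the disturbance of handling.

The axons also keep moving during those 12 hours. With NGF they can extend by hundreds of micrometres, whereas deprived axons stall or retract. A spot 40 µm behind a control tip may therefore be only a few hours old, while the equivalent spot in a deprived axon was probably laid down before withdrawal. That matters because the spectrin lattice matures with time and is least ordered near growing tips. But follow the direction of the effect: it gives your controls the younger, less periodic segments. It would tend to shrink the difference you describe, and it makes a simple failure to mature an unlikely explanation.

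Selection could work similarly. If the most vulnerable deprived axons had already detached, you would be scoring the healthier survivors, which again should understate the loss. Choosing blind in the tubulin channel keeps you from favouring good or bad rings, and using thin, unbundled axons avoids overlapping lattices that blur each other.

Finally, axons sharing a well are not independent, so 30 axons do not amount to 30 experiments. Your supposed difference holds across three separate cultures, though, which is the level of replication that counts.

You could conclude, with good confidence, that 12 hours of NGF withdrawal reduces the periodic organisation of βII-spectrin in the distal axons of these neurons, before fragmentation and without a detectable loss of spectrin staining. That is consistent with the lattice coming apart while its protein remains in the axon. Whether this change causes later degeneration is a separate question, but the design supports the structural finding, and I would go ahead as planned.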